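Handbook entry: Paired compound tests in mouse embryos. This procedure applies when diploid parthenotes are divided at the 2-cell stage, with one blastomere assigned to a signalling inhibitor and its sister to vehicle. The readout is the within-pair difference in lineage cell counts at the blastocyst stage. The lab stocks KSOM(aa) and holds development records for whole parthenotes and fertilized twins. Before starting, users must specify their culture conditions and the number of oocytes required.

1. **Start with SAGE 1-Step as the base medium.** Separated parthenote blastomeres can largely fail in KSOM(aa) that suits both groups in our records. Using those rates could leave too few vehicle controls to interpret any drug effect.

2. **Run a drug-free pilot in at least two media.** Add G-TL, Global, CSC or GM501, since none of these single-step human IVF media is a proven best. Allocate about 25 split parthenotes to each from shared activation batches, so that batch quality cannot pass for a medium effect.

3. **Include intact parthenotes and, if possible, split fertilized embryos.** They reveal general culture or handling faults, but cannot validate a medium for split parthenotes. If only the latter fail, try another medium first.

4. **Standardize culture.** Divide embryos within five hours of first cleavage. Place single cells in 75 µL in round-bottomed 96-well plates at 37°C, in 6% CO₂ in air, for 72 hours. Use no oil and do not change the medium.

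5. **Record pairs with two, one or no blastocysts.** Choose the medium on this outcome, because cells that survive separation may still fail later.

6. **Only now calculate oocytes as N/(a × s × q × r).** N is the number of pairs needed, a the fraction becoming diploid 2-cell embryos, s pair survival at splitting, q the two-blastocyst fraction, and r pair recovery through imaging. Use a lower confidence bound for q because the pilot is small. Allow extra for inhibitor losses.

7. **Stain pilot pairs for NANOG, SOX17 and CDX2, and randomize sisters in the main test.** Untreated sisters often differ about twofold in epiblast while matching closely in trophectoderm, so one unequal pair does not show a drug effect.

The KSOM(aa) problem is documented in one laboratory, with homemade medium, B6C3F1 oocytes and atmospheric oxygen. Pilot any other conditions directly.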